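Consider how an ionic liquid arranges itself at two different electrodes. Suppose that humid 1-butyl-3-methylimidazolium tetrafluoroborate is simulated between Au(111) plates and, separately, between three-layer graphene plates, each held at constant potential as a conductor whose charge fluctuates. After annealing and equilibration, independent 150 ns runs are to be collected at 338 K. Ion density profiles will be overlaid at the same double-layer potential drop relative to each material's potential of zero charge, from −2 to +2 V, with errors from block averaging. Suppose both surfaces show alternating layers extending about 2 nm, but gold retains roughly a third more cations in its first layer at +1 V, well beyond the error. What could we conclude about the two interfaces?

A cation counted in the first layer comes from the bulk, exchanges with neighbouring layers and competes with anions and water for space. It cannot react or leave a classical simulation, so the count can mislead mainly through trapping or bookkeeping.

Trapping is plausible because imidazolium rings can linger flat on gold, and block averaging misses motions slower than a run. To explain the result, however, a surplus of one third would have to survive annealing and equilibration and recur across independent 150 ns runs at 338 K. That is unlikely if those runs agree. At the counting step, different surface positions or ring orientations could change peak height without changing population. Integrating each profile to its own first minimum handles this, and a real excess in number is not explained by a sharper peak.

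The voltage axis raises a separate question. Referencing each potential of zero charge removes the offset between materials, but equal potential drops need not give equal surface charges. Any resulting difference is part of how the interfaces respond at that voltage, although it prevents assigning the whole excess to binding strength. Treating graphene as a conductor also omits its quantum capacitance, which matters when translating to an experimental applied voltage, but does not invalidate a comparison at equal double-layer drop.

The supported conclusion is that the two modelled interfaces share the same general architecture, with alternating layers over about 2 nm, while differing quantitatively in their contact layers. Gold retains about a third more cations at +1 V despite its positive charge, most plausibly because stronger dispersion attraction holds imidazolium against the surface. The layering is thus largely a property of the liquid, whereas first-layer composition depends on the electrode, with the exact size of that dependence specific to the force field.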